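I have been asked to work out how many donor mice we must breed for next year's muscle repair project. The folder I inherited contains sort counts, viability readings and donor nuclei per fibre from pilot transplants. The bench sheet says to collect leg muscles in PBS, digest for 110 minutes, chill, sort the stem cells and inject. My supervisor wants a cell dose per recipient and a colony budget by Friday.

I could divide the cells needed by the yield per mouse, but both numbers depend on those 110 minutes. Digestion turns on p38 and JNK long before anyone reaches for ice, lowering survival and engraftment. I might be budgeting animals to replace cells we damage ourselves.

So I need a new pilot first. Both kinases must be inhibited from the moment the muscle comes out. I will put 1 µM SB202190 and 0.25 µM SP600125 in the dissection dish and washes, then use 10 µM and 2.5 µM everywhere else, including the sorter's collection tubes. I will stop digesting at about 40 minutes. Halfway through, the liberated cells go onto ice with inhibitors and the leftover tissue gets fresh solution.

A matched DMSO arm will show me whether phospho-HSP27 and phospho-c-JUN fall and live yield rises. The support for better engraftment is limited, and the shorter digestion's own contribution is untested, so I cannot just apply a correction factor. Friday's budget will be provisional until I have grafted equal live cell numbers from both arms.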